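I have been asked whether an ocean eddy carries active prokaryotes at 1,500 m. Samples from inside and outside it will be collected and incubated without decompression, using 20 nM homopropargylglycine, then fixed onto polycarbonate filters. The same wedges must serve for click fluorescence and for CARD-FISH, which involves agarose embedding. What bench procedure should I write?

Everyone will ask about pressure shock, but these cells stay pressurised throughout labelling. My own question is whether a handling material will be exposed to a dissolved reagent. Gels and fibres have so much surface that even slight stickiness counts. Medical wipes used to collect salmon mucus make one immune protein read low, probably by holding on to it.

Here the agarose could hold dye, and I would be looking straight at what it kept. That explanation is unproven, but embedding before clicking about doubles background. Weakly active cells would vanish, and I might call the eddy's community dormant.

My procedure will start with unembedded wedges, clicked in darkness for 30 minutes with 5–10 µM picolyl azide. Standard azide is a separate handicap, revealing only about half as many cells. I will wash three times and dry before embedding in 0.1% agarose and hybridising, with a pilot to check for lost cells or signal. Last, I will transfer the cells to slides coated with 3% gelatine, reducing background to about a third.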